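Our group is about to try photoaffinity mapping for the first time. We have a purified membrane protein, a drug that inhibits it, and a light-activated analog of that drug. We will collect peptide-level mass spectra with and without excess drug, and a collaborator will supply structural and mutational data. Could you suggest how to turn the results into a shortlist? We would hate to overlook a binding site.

Sort your adducts into tiers, and resist the usual step of deleting whatever the drug fails to compete away. That step would lose the AziPm adduct on helix S6 of detergent-solubilized HCN1, which shows no clear protection by propofol but neighbors a probable propofol site. The reason is unresolved, and simple probe sticking remains possible. One case cannot tell us how likely this is in your protein.

Begin with all reproducible adducts, noting poorly covered stretches as untested. Run a probe concentration series and compare a 100-fold drug excess with matched vehicle.

Your top tier contains sites that label with little probe, saturate and are protected. Demote any in a domain whose deletion leaves inhibition intact.

Everything unprotected goes into an unresolved tier. Where signal allows, repeat with less probe, the same drug concentration and a known protected peptide as a control. Move a site up if its labeling now falls beyond replicate variation.

I regard this as a practical scheme without proven superiority. Send your collaborator both tiers, and shortlist any unresolved adduct that their independent evidence places near a pocket.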